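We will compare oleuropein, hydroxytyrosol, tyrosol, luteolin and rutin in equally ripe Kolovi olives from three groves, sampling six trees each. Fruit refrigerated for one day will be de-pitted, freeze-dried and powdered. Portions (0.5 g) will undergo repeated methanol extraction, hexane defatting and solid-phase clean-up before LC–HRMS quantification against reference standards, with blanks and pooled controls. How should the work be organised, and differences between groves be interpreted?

The tree is the unit of replication, giving six values per grove. We will pool fruit from around each canopy, freeze the flesh promptly after de-pitting, and weigh it before and after drying. Drying and extraction batches will contain equal numbers from each grove, and coded extracts will be injected in random order, with blanks and pooled controls at regular intervals to track carry-over, precision and drift. Each compound will be quantified against its own calibration curve and reported in mg per kg of dry flesh.

Freeze-drying might lose some phenolics or alter their extraction, but to distort the comparison it would have to do so differently between groves. These compounds are essentially non-volatile under the drying conditions, and all samples are the same tissue from one cultivar, equally ripe, dried together and repeatedly extracted as powders. Any loss should therefore be a similar proportion throughout. A shared 15% loss, for example, would leave a twofold difference exactly twofold. The drying step can stay as planned.

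For each compound, we will plot all eighteen trees and compare groves by one-way ANOVA, using log concentrations where the spread grows with the mean. We will adjust for testing five compounds and follow with Tukey comparisons, reporting fold differences and confidence intervals. Repeat extractions or injections will be averaged within each tree. With six trees per grove, a non-significant result will still leave room for modest differences.

Differences that stand clear of tree-to-tree variation will be read as real differences in the phenolic composition of Kolovi fruit from these groves at this harvest. They will reflect each grove's soil, climate, water supply and management taken together, without singling out any one as the cause.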